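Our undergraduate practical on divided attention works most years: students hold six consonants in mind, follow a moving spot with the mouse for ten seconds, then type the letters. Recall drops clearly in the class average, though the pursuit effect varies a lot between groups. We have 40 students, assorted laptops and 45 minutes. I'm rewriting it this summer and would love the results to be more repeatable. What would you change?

I'd standardise the pursuit task first, since different trackpads, screens and difficulty levels are the likeliest source of variation.

- Provide identical mice, scale the display using a bank card, and base motion on elapsed time rather than frames.
- Give five minutes of practice, adjusting speed to about 70% time on target, then fix it.
- Have everyone do 12 trials each of recall alone, pursuit alone and both, in short counterbalanced blocks with the same ten-second interval. That takes about 15 minutes.
- Say both tasks matter equally and give feedback on both, since priorities shift the cost.
- Score mean distance from the spot, dropping the first second, and pool everyone's within-person differences.

Try it on your worst laptop first. A small pursuit cost may remain hard to detect, which makes a good discussion point. Nesting pursuit inside the memory delay might push the cost onto recall, so steady pursuit needn't mean the tasks are independent.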